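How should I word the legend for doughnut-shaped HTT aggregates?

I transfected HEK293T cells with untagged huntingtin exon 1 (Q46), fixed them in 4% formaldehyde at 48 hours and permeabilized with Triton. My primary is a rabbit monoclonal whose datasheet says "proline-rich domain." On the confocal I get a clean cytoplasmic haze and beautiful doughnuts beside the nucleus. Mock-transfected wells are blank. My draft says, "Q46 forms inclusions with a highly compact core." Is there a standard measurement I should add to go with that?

Hold off on "highly compact," because your stain cannot establish it. Two monoclonals against that same domain can give a doughnut and a solid disc on the very same inclusion, with no retrieval. The most useful thing to add is therefore another antibody.

Start by asking the supplier for the exact epitope. Clones against the mixed stretch between the proline repeats usually give haze plus rims, as yours does, and so do C-terminal ones. Clones against the pure proline repeats can stain interiors, but are poor on diffuse protein and skip some inclusions. Those against the hydrophobic face of the N-terminal helix stain inclusions weakly, so they won't help much.

Then stain fresh coverslips with your rabbit antibody plus a mouse proline-repeat antibody, using distinguishable secondaries. Include untransfected cells, and don't add retrieval, since it could alter what you are comparing. Borrow several mouse clones if possible. One that works at a given repeat length may fail at another, so a single blank is weak evidence.

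Plot both intensities along a line through each aggregate's middle. Take every aggregate seen in either color and call it ringed, filled or unlabeled for each antibody. That also catches any your current stain overlooks.

Your legend then depends on the outcome:

- If the mouse signal fills the doughnuts, write "Rim and interior differ in epitope availability." A general barrier to antibodies is unlikely.
- If everything gives doughnuts, say that penetration, masking and epitope loss remain possible. Adding GFP would test for protein in the center, but not for antibody access.
- If you can't obtain another clone, write "The epitope was detected at the rim. This pattern is clone-dependent and does not establish an empty or impermeable core."

These rules of thumb rest on limited, mainly qualitative imaging, and their molecular cause is unknown. Also avoid treating bright staining as evidence of more protein or a special fold, since closely packed epitopes probably let both antibody arms hold on.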